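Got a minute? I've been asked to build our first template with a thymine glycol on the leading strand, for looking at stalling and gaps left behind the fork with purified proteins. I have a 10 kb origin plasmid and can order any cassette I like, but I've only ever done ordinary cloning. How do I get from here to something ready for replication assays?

I'd clone a cassette that lets you remove a short stretch of one strand, then ligate a thymine glycol oligo into the gap. The lesion never goes through bacteria, which would repair or lose it.

Design two Nt.BbvCI sites that nick the same strand about 20 to 40 nt apart, checking that the backbone has none. That strand must be the leading-strand template, which runs 3′ to 5′ in the direction of fork travel. Place it 2 to 3 kb from the origin with several kilobases beyond, so stall and restart products resolve. Include a unique restriction site within the gap for checking assembly. For detecting gaps after replication, add three different unique sites at roughly 20, 50 and 85 bp past the lesion, since lagging-strand daughters can survive a single close cut and mimic gapped products. The best spacing may depend on your proteins, so use the shortest window that clears Okazaki fragments from the resistant DNA while keeping stall and restart strands. Plan to linearise or block the opposing fork so it cannot mask the stall.

Order the lesion oligo purified, 5′ phosphorylated and verified by mass spectrometry, exactly matching the excised strand. Get an undamaged version and build that template in parallel.

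Practise on 10 µg, then scale to 100 to 200 µg, expecting substantial losses. Nick until no supercoiled DNA remains. Add a 50-fold excess of an oligo complementary to the excised strand, heat to about 80°C, cool slowly and remove the short DNA by gel filtration. The site in the gap should now resist cutting. Anneal a 10- to 20-fold excess of lesion oligo, cooling from about 50°C, and ligate overnight at 16°C with T4 ligase and fresh ATP. Keep the lesion away from alkali and prolonged heat.

Purify closed circles on a caesium chloride and ethidium gradient, avoiding UV. For smaller preparations, T5 exonuclease followed by clean-up is easier. Check an aliquot with endonuclease III, which should nick nearly all the lesion plasmid and spare the control. Any resistant fraction could masquerade as bypass.

Store aliquots in TE at −80°C. Start with a time course including early points, because thymine glycol can be bypassed and a single late sample may miss the stall.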